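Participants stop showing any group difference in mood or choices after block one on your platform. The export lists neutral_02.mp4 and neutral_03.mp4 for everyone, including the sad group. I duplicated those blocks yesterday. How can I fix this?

Most likely, the duplicated blocks have the neutral clips set as fixed files, so they ignore group assignment. The sad group then gets no top-up after block one, and the induced mood fades within minutes.

Save a copy of the experiment and export, pause recruitment, and compare blocks two and three with block one:

- If the video field contains a neutral filename, replace it with the condition variable or lookup that block one uses, pointing to the correct clip for each block.
- If it already uses a variable, check that the sad rows of the stimulus list contain sad filenames.
- If both look right, check that the copies sit inside the correct branch and that group assignment isn't reset or renamed between blocks.

If the logic still misbehaves, build separate sad and neutral branches with fixed files and randomise once at the start.

Publish the corrected version and run through it once per group using the participant link, checking that what plays matches the export. Temporary five-second clips make this quick, provided you restore the originals.

Block one data should still be usable, as should sessions from before the edit if their filenames are correct. Exclude the affected later blocks from the main mood comparison, document the error, and recruit new participants if you need all three blocks.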